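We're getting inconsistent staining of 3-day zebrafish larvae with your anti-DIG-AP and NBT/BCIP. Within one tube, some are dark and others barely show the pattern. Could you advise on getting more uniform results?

Variation within one tube usually means uneven permeabilization or larvae clumping together. Use 15 to 20 larvae per 2 mL tube, with at least 1 mL for digestion and washes, and rock the tubes on their sides.

At 3 days, start with 10 µg/mL proteinase K for 30 minutes at room temperature, then refix for 20 minutes in 4% PFA. Comparing 20, 30 and 40 minutes will show whether the pale larvae are underdigested. If so, longer digestion will even them out. Avoid pooling fixation batches, since they digest differently.

Incubate in anti-DIG-AP at 1:5000 overnight at 4°C with rocking, then develop in a well plate in the dark, with larvae spread out in fresh substrate. If variation persists, try a robust control probe. Uniform staining with that would suggest your gene's expression really varies.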